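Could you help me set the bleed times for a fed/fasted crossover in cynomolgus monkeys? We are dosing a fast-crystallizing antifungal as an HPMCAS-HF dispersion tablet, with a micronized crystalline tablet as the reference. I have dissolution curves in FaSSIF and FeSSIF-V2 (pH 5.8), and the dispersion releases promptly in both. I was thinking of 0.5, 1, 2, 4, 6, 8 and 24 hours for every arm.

Your schedule could miss the fed peak entirely. It assumes that release at pH 5.8 represents the fed monkey intestine, which is reported to range from about 5 to 6. Toward 5, your polymer hardly dissolves, and the antifungal may crystallize inside it.

Before fixing the protocol, run both tablets for five hours at 75 rpm in FeSSIF-V2 adjusted to pH 5.0, 5.5, 5.8 and 6.0. Load at least twice the crystalline solubility measured in each medium, and look for crystals in whatever remains.

Suppose the dispersion gets no higher than crystalline solubility at 5.0–5.5, while the reference behaves alike throughout. Then plan for lower fed exposure and a peak that could come many hours later, particularly if you find crystals.

I would add bleeds at 12, 16, 20, 36 and 48 hours in all arms. Food slows gastric emptying for both tablets, so only a delay far beyond the reference's points to the formulation. The supporting evidence is too thin to predict an exact Tmax, which is another reason to cover that whole window.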